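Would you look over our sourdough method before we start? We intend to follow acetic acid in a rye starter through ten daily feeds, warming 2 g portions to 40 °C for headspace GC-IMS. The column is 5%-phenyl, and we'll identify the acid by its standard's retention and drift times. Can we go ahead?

You would be picking one small molecule out of a crowd using a single reference. That shows where it would appear, but other molecules may appear there too, even when it gives no response itself.

In fermented milk, ethyl acetate and diacetyl can masquerade as three acetic acid peaks, and 700 mg/L of acid can be missed. Findings differ between labs, and for sourdough this is only a suspicion. Still, your microbes can make both compounds, so a fruitier starter might read as a sourer one.

First run each of the three, and ethanol, alone. Then add acid to a portion of starter at matched pH. If the peaks don't grow, follow the acid with another assay. If diacetyl shares a position with it, try a polar column or a drift tube at about 120 °C, and verify the separation with all the standards.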